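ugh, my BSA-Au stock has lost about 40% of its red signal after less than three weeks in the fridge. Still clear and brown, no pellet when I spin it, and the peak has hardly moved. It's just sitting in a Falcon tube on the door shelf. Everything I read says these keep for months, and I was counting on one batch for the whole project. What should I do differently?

My best bet is slow chemical change in storage, especially if the stock is still in its alkaline reaction mixture, where the protein keeps degrading. Air, light and the door's temperature swings won't help.

First, read a fresh dilution at room temperature against a stable reference you've measured before. If both are down equally, it's the instrument. Otherwise, check these:

- Measure the pH. If it's still above about 10, dialyze into 10 mM phosphate at pH 7.4 to limit further damage.
- Add about 1 mM EDTA to an aliquot. Recovery suggests trace copper quenching, so dialyze against EDTA, then clean buffer.
- If it was stored neutral and unfiltered, microbes are possible, though less likely in a clear solution. Replace it if it smells or clouds.

For the next batch, dialyze straight away, filter at 0.22 µm and keep small, nearly full, foil-wrapped aliquots at the back of the fridge. For the whole project, freeze single-use aliquots with 5% trehalose at -80 °C, after checking that one survives thawing. Freeze-drying is a good alternative.

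Unless the instrument or EDTA check explains the loss, I'd remake it now and keep the old stock for pilot experiments.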